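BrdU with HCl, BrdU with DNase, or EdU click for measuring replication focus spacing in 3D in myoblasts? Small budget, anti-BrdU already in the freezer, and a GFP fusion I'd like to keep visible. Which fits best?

BrdU with DNase fits best, since it uses your antibody and preserves GFP. HCl destroys GFP fluorescence, and sudden acidification can shrink even fixed nuclei, which may leave your foci closer together.

- Pulse with 10 to 20 µM BrdU for 10 to 15 minutes, fix in 4% formaldehyde for 10 minutes, and permeabilize in 0.5% Triton X-100.

- Incubate with anti-BrdU and DNase I for 30 to 60 minutes at 37 °C in a magnesium-containing buffer. Try 10, 30 and 100 U/mL, and keep the lowest that gives crisp foci.

- Include a no-BrdU control, mount without flattening the cells, and compare nuclei at matching S-phase stages.

If labeling stays patchy, switch to EdU, which penetrates more evenly. Copper damages GFP, so use a low-copper picolyl azide reaction or an anti-GFP stain.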